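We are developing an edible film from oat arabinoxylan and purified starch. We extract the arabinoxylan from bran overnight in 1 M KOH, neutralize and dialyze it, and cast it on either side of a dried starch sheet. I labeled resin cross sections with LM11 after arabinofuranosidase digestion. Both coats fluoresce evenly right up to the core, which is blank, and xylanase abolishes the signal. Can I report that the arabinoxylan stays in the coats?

The natural first move is to overlay fluorescence on a bright-field image and read the labeled bands as the location of the xylan. That is the right approach for your film.

A blank band deserves more suspicion in native oat endosperm. There, walls beneath the aleurone can remain unlabeled after arabinofuranosidase, probably because their xylan carries acetyl esters, and sections need urea and alkali before they can be interpreted. Your polymer, however, spent a night in 1 M KOH, which removes those esters. Nothing in your casting procedure puts them back, and a purified starch core brings no native walls of its own. Treating the sections with NaOH would repeat chemistry you have already done and could dissolve part of the film.

Go ahead and image several independently cast films at fixed settings, including a control without primary antibody. Draw intensity profiles across each film and compare the core with that background. If they match, report that arabinoxylan was detected in both coats, with no detectable penetration into the core.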